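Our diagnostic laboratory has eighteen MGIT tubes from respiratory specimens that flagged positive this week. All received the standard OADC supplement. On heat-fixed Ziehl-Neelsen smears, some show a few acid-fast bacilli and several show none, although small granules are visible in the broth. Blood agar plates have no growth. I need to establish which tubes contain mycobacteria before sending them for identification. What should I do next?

Make fresh smears and expose them to UV-C after heat fixation. Heat alone leaves broth smears so loosely attached that true positives can read negative. The light turns the supplement's albumin into a film that retains cells, so you need neither centrifugation nor added adhesive.

1. Under your usual containment, spread 30–50 µL from each tube over a 1 cm circle and dry completely.
2. Fix for 2 hours at 65°C.
3. With the smears uncovered and facing the light, give 10 minutes in a crosslinker at roughly 3.5 mW/cm², or no less than 4 hours under a closed biosafety cabinet's germicidal lamp.
4. Stain and examine 100 fields at 1,000×, still treating the slides as infectious.

Expect more debris and a redder background. Process uninoculated medium alongside, because the false-positive rate is unknown. A clear circle suggests that the film was lost, while haze shows only that medium remained, so base each call on bacilli.

UV may weaken staining enough to matter in sparse cultures. Check this using a diluted known positive, and continue your normal workup of tubes that remain smear-negative.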